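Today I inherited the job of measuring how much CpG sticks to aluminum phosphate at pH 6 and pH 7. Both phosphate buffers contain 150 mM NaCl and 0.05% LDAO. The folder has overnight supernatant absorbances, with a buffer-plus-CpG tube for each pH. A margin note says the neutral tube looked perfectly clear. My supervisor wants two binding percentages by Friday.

Before dividing anything, I should ask why a negative oligonucleotide would stick to a negative mineral. Any partial depletion could well come from the LDAO. At this concentration it can pull free CpG from solution, presumably because its protonated fraction precipitates the DNA. That can happen invisibly in saline at pH 7, so the margin note settles nothing.

The buffer-plus-CpG tubes contain detergent too. If they lost CpG, my denominators are wrong, and my percentages could be either high or low.

What I need most is a reference with neither detergent nor aluminum. Not every lab sees this loss, so I'll run aluminum-free triplicates with and without LDAO at both pH values, copying the original incubation and spin. After subtracting matched blanks, I'll calculate recovery as A260 with LDAO divided by A260 without it.

If that falls below one beyond replicate error, I'll lower the detergent until recovery is complete. Then I can add adjuvant, report 1 − (supernatant/control), and see whether the answer fits the CpG-free adjuvant's zeta potential.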